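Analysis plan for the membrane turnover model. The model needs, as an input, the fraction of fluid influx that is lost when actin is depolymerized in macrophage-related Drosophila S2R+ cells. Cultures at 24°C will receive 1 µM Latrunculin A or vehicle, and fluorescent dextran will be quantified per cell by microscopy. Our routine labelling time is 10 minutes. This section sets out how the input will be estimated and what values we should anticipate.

We expect routine labelling to understate this fraction, possibly giving nearly zero. In these rapidly recycling cells, the drug slows fluid exit along with entry, and accumulation reflects their difference. We will therefore run 1-minute pulses alongside, with total drug exposure fixed at 30 minutes, where the deficit can exceed half. At each time, we will calculate 1 − (treated/control) after subtracting an on-ice background. If the early deficit fades, we will chase preloaded cells to measure efflux separately. The model will use the 1-minute value, noting that even this may include some efflux.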